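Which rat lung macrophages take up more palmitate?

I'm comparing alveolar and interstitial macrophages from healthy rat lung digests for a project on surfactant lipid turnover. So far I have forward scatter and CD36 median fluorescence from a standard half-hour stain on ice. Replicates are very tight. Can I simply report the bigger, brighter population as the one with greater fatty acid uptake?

No, because a reproducible stain can still order populations backwards. Naive mouse peritoneum is the cautionary case. Its large F4/80-high residents look brighter for CD36, yet small MHCII+CD206+ cells take in more BODIPY C16. Surface CD36 rises on MHCII-high cells within 20 minutes at 37 °C, perhaps through trafficking. Intracellular CPT1A, mitochondrial potential and Cd36/Pparg transcripts all identify the right subset there. Whether this carries over to rat lung needs testing.

Form your prediction from transcripts and a permeabilized stain comparing CPT1A and SDHA with ACC1 and G6PD, using rat-reactive antibodies.

Then settle it with live cells. Put one million in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. Wash twice with cold BSA buffer, stain for viability and identity, and run immediately. Compare uptake within each rat, checking mitochondrial potential against mass.

Also stain CD36 with and without equivalent warming. For each population, a background-corrected warm/cold ratio above one suggests that your usual stain undercounts available receptor.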